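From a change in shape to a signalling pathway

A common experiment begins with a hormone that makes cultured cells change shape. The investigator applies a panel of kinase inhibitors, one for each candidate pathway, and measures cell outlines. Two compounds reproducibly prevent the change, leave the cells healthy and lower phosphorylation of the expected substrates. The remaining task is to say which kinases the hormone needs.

Two hits can have one cause. Go6983 and LY294002, for instance, both reportedly affect L-type calcium channels and can falsely implicate PKC and PI3K. Such an error replicates well and passes viability and phosphorylation controls, since the intended kinases are inhibited too.

Before assigning either kinase, try a chemically unrelated inhibitor and verify its activity. Apply pathway activators alone to test sufficiency, and block the shared off-target with two drug classes, such as nifedipine and diltiazem. Accept a target, including the channel, only when independent perturbations agree. Otherwise, report only drug sensitivity.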